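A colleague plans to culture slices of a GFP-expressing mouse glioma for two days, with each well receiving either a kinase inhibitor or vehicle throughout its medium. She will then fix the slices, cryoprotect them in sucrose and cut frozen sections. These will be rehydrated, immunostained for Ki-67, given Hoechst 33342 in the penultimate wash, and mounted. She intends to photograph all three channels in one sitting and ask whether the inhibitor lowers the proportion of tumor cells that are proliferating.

The plan is sound. Hoechst in tumor cryosections does deserve a second look, because dye given to a live slice to mark a delivery site spreads to all nuclei once the fixed sections are hydrated. SYTOX Green given in culture to mark dead cells does the same. Experiments of that kind need SYTOX Green read on the intact slice and Hoechst photographed before the sections get wet.

Here, however, Hoechst first meets the tissue at the end of immunostaining, and its job is to label every nucleus. It carries no selective pattern that could be lost. Treatment is identified by the well, and tumor cells are identified by GFP, a protein that fixation holds in place. She can proceed as follows.

1. Fix treated and vehicle slices alike in paraformaldehyde, keeping track of the well and tumor each came from.
2. Cryoprotect in sucrose, embed and freeze. Cut sections at one thickness, sampling comparable depths in both groups.
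3. Rehydrate in buffer, permeabilize and block.
4. Apply the Ki-67 antibody, wash, and add a secondary antibody whose fluorescence is well separated from GFP and Hoechst. Leave the primary antibody off one section to judge background.
5. Wash, include Hoechst as planned, rinse and mount.
6. Image the three channels together, using the same settings for both groups and choosing fields without looking at Ki-67.
7. Outline nuclei using Hoechst, select those belonging to GFP-positive cells, and score Ki-67 against a common threshold.
8. For each slice, divide the number of cells positive for both GFP and Ki-67 by the total number of GFP-positive cells. Compare inhibitor with vehicle within each tumor.

An extra round of dry photographs would contribute nothing to this measurement. She should stain, mount and image everything together, just as she proposed.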